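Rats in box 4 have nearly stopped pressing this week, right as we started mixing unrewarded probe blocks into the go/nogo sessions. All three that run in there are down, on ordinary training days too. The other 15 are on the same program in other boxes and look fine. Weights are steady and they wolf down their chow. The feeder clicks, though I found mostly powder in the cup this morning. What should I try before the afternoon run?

My bet is that box 4's feeder is jammed or crushing pellets, so those three rats have effectively been on extinction. The click only tells you that it's being triggered, and with the other 15 doing fine, the probe blocks are unlikely to be the cause.

1. Trigger 20 deliveries and count what reaches the cup. You should get 20 whole pellets. Compare with a good box if the result is borderline.
2. With the power off, empty the hopper, brush out the disc and chute, and clear the delivery tube. Look for a lodged fragment, a misaligned disc or a kinked or loose tube. Clean it dry, since moisture turns the dust into paste.
3. Refill with fresh, sieved pellets and test again, aiming for 50 out of 50. If it still grinds or misses, swap in a spare dispenser.
4. Run the real program and press the lever by hand. Confirm that light presses register, the cues play and a correct response delivers a pellet. This will catch a sticky lever or dead cue if the feeder turns out to be fine.
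5. This afternoon, put a few pellets in the cup and give those three an ordinary rewarded session without probes. If they eat but don't press within about 10 minutes, give a short magazine refresher and reward every press until they've earned 30 to 50 pellets.

If you can't fix it in time, run them in a working box after the others. Recovery there also points to box 4, though it may take a session or two. If they ignore free, fresh pellets even there, have their health checked, including their teeth.

Hold off on their probes until they've been back at baseline for two or three sessions. Flag this week's box 4 data, since the unplanned extinction could affect their later probe performance, and check the logs for when the decline began. A five-pellet test in each box every morning will catch the next jam early.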